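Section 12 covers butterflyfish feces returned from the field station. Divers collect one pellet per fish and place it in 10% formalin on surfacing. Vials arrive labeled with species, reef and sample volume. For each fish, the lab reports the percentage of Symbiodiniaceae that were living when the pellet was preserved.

Preserved cells are usually scored by intactness, which lets undamaged dead cells pass as living. Use dye instead.

1. Fix, store and stain healthy and heat-killed symbionts like the samples, because evidence for this method is slim. Proceed if only the killed cells turn blue.
2. Stain samples in 0.16% trypan blue for five minutes, since symbionts fixed alive reportedly still exclude it during brief exposure.
3. Identify cells by shape but score their color, because blue marks death before fixation.
4. Report 100 × brown/(brown + blue), as golden-brown cells represent the living share.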